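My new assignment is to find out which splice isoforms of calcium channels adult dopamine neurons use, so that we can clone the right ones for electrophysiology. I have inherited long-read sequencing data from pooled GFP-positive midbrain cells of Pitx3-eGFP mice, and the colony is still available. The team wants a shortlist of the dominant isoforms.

Pitx3-eGFP also marks Dat-low neurons, about half of them non-dopaminergic, and adult isolation can swell their share from roughly a tenth to over half. My dominant isoforms could be theirs. I will collect fresh cells requiring both GFP and a Dat-Cre-driven red reporter, noting that this misses Th-positive, Dat-low subtypes. Because evidence on the skew is sparse, I will also score GFP, TH and Dat in individual sorted cells and compare the proportions with age-matched sections that include the midline. Only then will I pick isoforms to clone.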